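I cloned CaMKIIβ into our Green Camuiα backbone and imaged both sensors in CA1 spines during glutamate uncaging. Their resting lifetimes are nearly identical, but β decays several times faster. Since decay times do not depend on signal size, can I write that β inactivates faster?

Your β construct inherited tags at both ends, an arrangement that spares α holoenzymes but appears to disrupt β. Sustained activity needs phosphorylation between neighbouring subunits, so poor assembly alone could shorten decay. Run lysates of both sensors on Superose 6 with fluorescence detection, against singly tagged references. Later peaks indicate incomplete assembly once a gel excludes cleavage. If you find them, change linkers or add untagged subunits, then repeat sizing and imaging, since the neuronal effect is only inferred from lysate. Meanwhile, report a sensor difference, with assembly as a possible cause.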